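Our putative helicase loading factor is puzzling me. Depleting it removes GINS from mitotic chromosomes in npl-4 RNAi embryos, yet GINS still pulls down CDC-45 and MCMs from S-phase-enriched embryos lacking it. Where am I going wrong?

You may just be treating two different measurements as equivalent. The pulldown shows that some CMG exists in S phase, whereas the mitotic signal depends on how much was made, whether it survived and how well unloading was blocked. I'd consider these explanations, in order:

1. The factor acts after assembly, most likely in helicase activation. CMG that forms but isn't activated can leave little GINS on mitotic chromosomes even under npl-4 RNAi, which fits both results. Inactive CMG may be less stable, though that's unproven.
2. Assembly is reduced but not abolished. RNAi leaves some protein, especially in bulk cultures, and a fraction of normal CMG can give a convincing band yet be invisible on chromosomes. Check depletion in the actual extract, and compare CDC-45 and MCM per unit of GINS against a twofold dilution series of the control pulldown.
3. The second RNAi is weakening npl-4 knockdown, so CMG is unloaded normally. If you're combining RNAis, compare against npl-4 diluted equally with an irrelevant one, and blot for NPL-4 if you can. A single construct carrying both fragments, or injecting both dsRNAs, usually helps.

The quickest way to separate these is to film tagged GINS and histone after depleting your factor alone, every 10 seconds or so in 10 to 15 embryos per condition. Follow the female pronucleus from the end of meiosis II. DNA unwinding drives its rapid decondensation, so assembly and activation defects both keep the chromosomes condensed for longer. GINS persisting on them points to activation (confirm that CDC-45 is there too), while weak or absent GINS points to assembly. Use mcm-10 deletion and cdc-45 RNAi as the respective controls. Normal recruitment and timing suggest later CMG loss or weak npl-4 knockdown, which the matched RNAi control then distinguishes. Check total nuclear GINS too, in case its level or import has dropped.

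When you repeat the pulldown, image embryos from the same batch, digest the DNA with nuclease and include cdt-1 RNAi. That control shows how much CMG survives a real block to its formation under your conditions, and your band may be no stronger. If things remain ambiguous, an auxin degron on your factor should give more uniform depletion and avoids double RNAi.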